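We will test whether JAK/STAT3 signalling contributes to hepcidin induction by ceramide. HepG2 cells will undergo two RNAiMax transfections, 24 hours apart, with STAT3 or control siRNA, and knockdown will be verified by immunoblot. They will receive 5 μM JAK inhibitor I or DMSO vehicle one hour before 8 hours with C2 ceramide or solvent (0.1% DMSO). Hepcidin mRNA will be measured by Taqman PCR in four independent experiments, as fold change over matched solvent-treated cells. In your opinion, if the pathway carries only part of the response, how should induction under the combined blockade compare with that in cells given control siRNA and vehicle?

I first wonder whether the handling could change the response by itself. Two rounds of lipid transfection can stress HepG2 cells, and DMSO can influence hepcidin expression. However, the comparison cells receive the same two transfections with control siRNA and the same vehicle, and each arm has its own solvent baseline. To mimic blockade, the handling would have to act differently between arms, or flatten the ceramide response so much that nothing was left to inhibit. With total DMSO probably around 0.2%, neither seems likely, and the control arm would reveal a flattened response directly.

Next I consider the denominator. Blocking JAK/STAT3 may lower basal hepcidin as well as induced hepcidin. If both fell by the same proportion, the fold change would stay the same, but that would mean the pathway sets the baseline without carrying the ceramide signal. If it carries part of that signal, as you propose, the treated value should fall proportionally further. Basal expression in HepG2 is normally well within Taqman range, so I doubt the baseline will become too low to use, though I would report it alongside the ratios.

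I also ask whether leftover induction could simply reflect incomplete blockade. Knockdown alone always leaves some STAT3, but 5 μM JAK inhibitor I is far above the concentration needed to inhibit JAKs, and it is present before ceramide arrives. Together they should leave little pathway activity, which phospho-STAT3 on your planned blot could confirm.

I therefore expect induction under combined blockade to be smaller than with control siRNA and vehicle, but still above onefold. Purely as an illustration, a fourfold induction might fall to twofold. The lost portion would reflect the JAK/STAT3 contribution, and the remainder would point to other routes from ceramide to hepcidin mRNA.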